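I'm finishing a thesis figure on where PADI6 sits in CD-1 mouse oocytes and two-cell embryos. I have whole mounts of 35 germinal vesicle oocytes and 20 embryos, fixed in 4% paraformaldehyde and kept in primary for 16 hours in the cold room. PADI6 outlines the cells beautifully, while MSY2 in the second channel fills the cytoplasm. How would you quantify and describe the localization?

Calling PADI6 cortical could turn your staining schedule into a thesis conclusion. Following paraformaldehyde, lattice proteins can develop a spurious outline overnight, with or without antibody present. MSY2 is far less susceptible, so it offers little reassurance.

1. Collect new cells and finish that day. Allow 30 minutes in 4% paraformaldehyde, a wash, and 30 minutes in 0.5% Triton X-100, followed by three five-minute washes in PBS containing 1% BSA and 0.5% normal serum.
2. Go directly into primary for one hour at room temperature. This is the essential change. Wash, give secondary the same time and temperature, wash, and mount.
3. Take unsaturated equatorial profiles and calculate mean cortex over mean interior, leaving out nuclei. Oocytes should come out near one. A gentle apical gradient in embryos may be real.
4. Leave some sibling cells in buffer until morning before staining. The evidence is slim and experience elsewhere is mixed, so see for yourself whether the ratio increases.
5. Require agreement from sections before describing any cortical enrichment.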